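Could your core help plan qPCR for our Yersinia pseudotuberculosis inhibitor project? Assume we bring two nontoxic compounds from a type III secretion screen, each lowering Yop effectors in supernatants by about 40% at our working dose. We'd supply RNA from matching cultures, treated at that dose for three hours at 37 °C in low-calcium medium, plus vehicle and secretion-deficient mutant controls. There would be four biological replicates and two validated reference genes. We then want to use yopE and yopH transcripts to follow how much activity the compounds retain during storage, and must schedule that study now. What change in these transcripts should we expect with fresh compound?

There is a good reason to consider these transcripts. In low calcium, Yersinia exports the negative regulator LcrQ, allowing yop expression to rise. A secretion-deficient mutant retains it, so I would expect much lower yopE and yopH RNA in that control. Your lack of toxicity and validated reference genes make growth and normalization artifacts lesser concerns.

But is the mutant a fair model for your treated cultures? It has never secreted, whereas your bacteria still export about 60% of the usual amount of Yops. That could easily clear enough LcrQ to release repression, especially over three hours. The feedback need not be proportional, so a large drop in the mutant would show that the qPCR works without showing that it can detect partial inhibition. Supernatant protein also accumulates throughout the incubation, while RNA reflects the final minutes. A compound that merely delays secretion could leave less protein and fully induced transcripts.

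The compounds might instead act on expression itself, for example through LcrF, in which case RNA could fall. A secretion screen does not establish that, though. Even a proportional 40% decrease would be only about 0.7 cycles, and losing half that effect in storage would move the result by about 0.4 cycles, which is difficult to resolve with four biological replicates.

My expectation is therefore little or no change in either transcript with fresh compound, despite a clear decrease in the mutant. I am moderately confident of that, given the unknown mechanisms, and more confident that qPCR would offer too little range to measure retained potency.

I would schedule the storage study around the supernatant Yop assay, comparing a short dilution series of stored compound with fresh compound and matched vehicle at each time point. I would not book qPCR as its readout.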